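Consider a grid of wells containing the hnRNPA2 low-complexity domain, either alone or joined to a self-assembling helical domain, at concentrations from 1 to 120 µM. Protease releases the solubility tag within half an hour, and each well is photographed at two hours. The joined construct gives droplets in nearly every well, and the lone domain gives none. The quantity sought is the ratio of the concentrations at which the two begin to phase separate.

Let S be the true threshold and d(c) the delay before droplets appear at concentration c. A well is positive at time t only if c > S and d(c) ≤ t. The lowest positive concentration, A(t), therefore satisfies A(t) ≥ S and can fall as time passes.

A clear well may fail either condition, so it cannot establish that S > c. For weakly interacting prion-like domains, the delay can reach 10 to 12 hours despite complete cleavage, probably through slow nucleation. Oligomerizing constructs tend to condense much sooner. An early ratio is thus inflated mainly in its weak-construct numerator, and these photographs establish neither S > 120 µM nor a minimum ratio.

The remedy is to make t exceed the slowest delay. Extend the lone domain's series to at least 300 µM if possible, concentrating it while tagged. Seal upon adding protease so that c stays fixed, hold the temperature constant, and bracket both thresholds at one time of at least 12 hours.

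Nothing guarantees that this suffices. Reimage at 24 hours, exclude aggregates, and continue if A(t) is falling. Without evidence of equilibrium, report apparent thresholds with their conditions.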